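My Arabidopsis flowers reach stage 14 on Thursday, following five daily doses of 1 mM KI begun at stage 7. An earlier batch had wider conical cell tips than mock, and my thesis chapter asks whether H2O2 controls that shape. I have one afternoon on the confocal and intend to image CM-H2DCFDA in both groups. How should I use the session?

Stain sibling petals for superoxide too, using 40 µM dihydroethidium (DHE) for 30 minutes. Repeated KI raises this signal in mature petals as H2O2 falls, which CM-H2DCFDA alone would miss.

Excite DHE at 514 nm, collect 520–600 nm and lock the gain on KI petals to avoid saturation. For each dye, divide background-subtracted KI intensity by mock. Expect DHE above one and CM-H2DCFDA below, but check, because results differ across labs. If both change, your chapter should say that wider tips could reflect reduced H2O2, increased superoxide or both.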